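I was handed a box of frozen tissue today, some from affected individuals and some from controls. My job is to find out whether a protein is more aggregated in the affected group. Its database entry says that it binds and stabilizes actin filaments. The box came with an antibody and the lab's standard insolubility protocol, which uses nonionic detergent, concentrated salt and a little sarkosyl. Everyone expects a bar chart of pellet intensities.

What would those bars measure? Actin can survive these washes and probably takes its partners with it. I could be measuring mostly functional protein, whose loss would swamp a small gain in aggregates and point me the wrong way.

So I need a harsher preparation first. I will pilot sequential washes with 0.5% Triton, 1.6 M sucrose with Triton, 1 M NaCl with DNase, and 0.5% sarkosyl. I will accept it only when actin is undetectable and a known aggregate survives. Lingering actin means stronger washes, and a lost aggregate means gentler ones.

Then I will blot the total and both pellets for each sample, taking my answer from the harsh pellet. Bands too faint to quantify get blind yes-or-no scores, compared as proportions. If positives have weaker mild pellets and unchanged totals, that suggests redistribution, though it cannot prove it.

I should not assume a reversal, since the evidence for one is narrow, and harsh washes lose some true aggregates. Running both preparations will show whether they disagree for my protein.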